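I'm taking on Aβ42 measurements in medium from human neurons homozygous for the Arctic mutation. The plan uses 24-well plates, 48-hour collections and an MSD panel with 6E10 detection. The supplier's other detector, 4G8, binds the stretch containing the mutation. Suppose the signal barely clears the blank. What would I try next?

I notice that an alternative reagent looks excluded purely because its target site has changed. Yet one substitution may leave useful binding, while an antibody with a perfect site can lose out through background or poor access.

If I treat 6E10 as the best available, I might spend weeks scaling up cultures, or decide that these neurons release too little to study.

In young homozygous Arctic mouse brain, the 4G8 panel is said to be more sensitive despite the substitution. With one source and no known mechanism, I can't assume that carries over to medium, but it justifies a plate. I'll run one pool of conditioned medium on both kits, from undiluted downwards, with unconditioned medium as the blank. Synthetic peptide alone won't settle it. I'll keep whichever quantifies Aβ42 at the greatest dilution with acceptable linearity and spike recovery, but I'll treat concentrations as provisional until I've calibrated with Arctic peptide and, for 4G8, checked how much signal comes from shorter fragments such as p3, which neurons also release.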